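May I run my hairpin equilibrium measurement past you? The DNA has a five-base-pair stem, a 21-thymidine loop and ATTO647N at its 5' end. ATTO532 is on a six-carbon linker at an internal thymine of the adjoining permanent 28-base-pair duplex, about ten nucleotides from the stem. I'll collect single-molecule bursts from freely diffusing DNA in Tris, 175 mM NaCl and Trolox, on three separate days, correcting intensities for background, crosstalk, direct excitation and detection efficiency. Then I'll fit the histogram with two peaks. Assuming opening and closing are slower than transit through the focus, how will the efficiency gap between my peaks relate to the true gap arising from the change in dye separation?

With switching slower than transit, most bursts sample one state, so the peaks will not be pulled together by exchange. Occasional transitions will just add a thin bridge. As rough estimates, closing puts your dyes about 4 nm apart and opening about 7–9 nm apart. With a Förster radius near 6 nm, that suggests efficiencies around 0.8–0.9 and 0.1–0.3.

The main thing I would consider is whether closing changes the dyes' brightness or orientation as well as their separation, since one set of corrections would then not suit both states. Your donor sits on a flexible linker in permanent duplex, so its surroundings barely change, and the ten-nucleotide offset makes dye contact unlikely. ATTO647N can associate with DNA, but it is relatively insensitive to nucleobase quenching, and a mobile donor provides much of the orientational averaging. Even a 10% change in acceptor brightness on closing would move the high peak by only about 0.01–0.02, against a gap of roughly 0.6–0.7.

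Molecules with a missing or dark acceptor could also blend into the open peak, because they appear at zero after correction. If they made up a tenth of a peak centred at 0.2, they would lower its mean by about 0.02. They would have to be a large share of that peak to matter much, which is unlikely with well-labelled DNA, a photostable acceptor and Trolox. Exclude any visible zero-efficiency population from the fit, using stoichiometry if you have alternating excitation.

Your fitted gap should therefore closely match the true efficiency gap produced by the change in dye separation, probably within a few hundredths, taking your detection correction to be the usual gamma factor that includes the quantum yields. The open peak represents an average over rapidly changing single-strand conformations, so it does not correspond to one fixed distance.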